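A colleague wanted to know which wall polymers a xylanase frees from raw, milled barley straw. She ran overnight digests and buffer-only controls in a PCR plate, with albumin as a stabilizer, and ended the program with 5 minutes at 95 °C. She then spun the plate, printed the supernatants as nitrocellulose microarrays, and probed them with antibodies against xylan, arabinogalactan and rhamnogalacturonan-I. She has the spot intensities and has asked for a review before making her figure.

Repeat the digests and stop them on ice, leaving out the final heating step. After 5 minutes of chilling, spin at 4,000 × g for 15 minutes at 4 °C, pass the liquid through low-binding 0.2 µm filters, and snap-freeze aliquots for storage at −80 °C. Thaw them on ice just before printing at a common dilution.

Raw grass sheds arabinogalactan and rhamnogalacturonan-I into buffer, and brief heating can remove much of their signal, probably because they precipitate with attached proteins. That happens before printing, so an array is as vulnerable as an ELISA. Her controls went through the same program and cannot expose the loss.

Print heated and unheated no-enzyme controls in replicate, and allow heat only for antibody groups that agree within replicate variation.

Chilled xylanase remains functional, so also print a clarified control containing a little soluble xylan, with and without freshly added enzyme. If the enzyme weakens that spot, read xylan from a heated aliquot and keep unheated liquid for the pectin and arabinogalactan probes.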